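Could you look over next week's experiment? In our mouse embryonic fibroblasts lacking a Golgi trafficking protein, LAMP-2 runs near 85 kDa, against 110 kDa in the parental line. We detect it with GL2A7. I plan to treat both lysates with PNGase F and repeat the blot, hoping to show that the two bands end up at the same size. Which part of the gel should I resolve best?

Resolve 40-50 kDa, but get another antibody first. With GL2A7, expect both digested lanes to be empty, because this clone tends to lose its signal once PNGase F removes the N-glycans. Two empty lanes cannot show convergence.

1. Obtain an antibody validated on deglycosylated mouse LAMP-2. One against the cytoplasmic tail is a good candidate, provided your cells express the isoform it recognizes.
2. Split each lysate into a digest and an enzyme-free mock, with identical denaturation and incubation.
3. Blot all four samples with the new antibody. Bands that differ in the mocks and converge after digestion indicate a difference in N-glycosylation.
4. Probe the same reactions for LAMP-1 with C54H11. A strong, shifted band shows that the enzyme worked.
5. Run a duplicate membrane with GL2A7, since labs report mixed results and you should check its behavior in your lysates.

If you cannot get another antibody, try Endo H. A larger shift in the mutant would suggest less Golgi processing, although it will not give you the mature protein's core mass.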